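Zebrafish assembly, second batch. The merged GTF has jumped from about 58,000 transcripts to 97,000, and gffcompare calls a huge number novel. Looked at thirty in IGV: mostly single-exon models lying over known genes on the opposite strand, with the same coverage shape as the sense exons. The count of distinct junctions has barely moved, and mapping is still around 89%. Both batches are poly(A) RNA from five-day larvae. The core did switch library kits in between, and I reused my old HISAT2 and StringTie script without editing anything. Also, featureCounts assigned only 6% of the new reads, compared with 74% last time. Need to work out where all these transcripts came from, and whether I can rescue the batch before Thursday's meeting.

The new kit has almost certainly reversed the read orientation, so my old strand settings are creating antisense copies of known genes. An unstranded library would have roughly halved assignment, not cut it to 6%. The batch should be fully recoverable.

1. I'll run featureCounts on one BAM with -s 0, 1 and 2. The opposite of my old setting should restore about 74%.
2. I'll realign, since HISAT2 wrote the wrong strand into the XS tags. Reverse-stranded pairs need --rna-strandness RF, StringTie --rf and featureCounts -s 2. Forward-stranded pairs need FR, --fr and -s 1.
3. I'll reassemble and merge without the bad GTFs, expecting nearer 58,000 transcripts, then count each batch with its own setting.

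If Thursday gets tight, I can recount the existing BAMs against the reference annotation, including batch in any comparison.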